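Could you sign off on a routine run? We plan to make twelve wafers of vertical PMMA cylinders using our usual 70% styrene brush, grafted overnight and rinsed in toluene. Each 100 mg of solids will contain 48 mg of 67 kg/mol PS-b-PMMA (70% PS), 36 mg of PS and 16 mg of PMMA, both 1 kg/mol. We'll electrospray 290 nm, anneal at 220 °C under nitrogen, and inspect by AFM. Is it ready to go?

Your brush owes its reputation to films containing nothing but copolymer, and you're asking it to orient a mixture. Adding a lot of a smaller species can change the contest at a wall even when the overall chemistry stays constant, because size also affects which molecules settle there.

Your total PS is still about 0.70, so cylinders are likely, and a homopolymer fraction of 0.52 should order them well. But those short chains probably accumulate at the substrate. Laying the cylinders down lets the abundant PS cover the PS-rich brush while excluding relatively little PMMA homopolymer. You risk twelve beautifully ordered wafers with the wrong orientation.

So please hold the batch. At this loading of very short homopolymer, your usual brush gives horizontal cylinders, while lamellar blends come out mostly vertical, contrary to neat-copolymer practice.

Make one test film, plus a few at lower loading so that you can follow the primary GISAXS peak, q*. Horizontal cylinders should show a dominant in-plane peak near 0.87q*. Cleave the test film and image its full depth too, since AFM sees only the top. If you need vertical cylinders, try other brushes with this exact blend, and commit the twelve wafers only when a cross section shows them.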